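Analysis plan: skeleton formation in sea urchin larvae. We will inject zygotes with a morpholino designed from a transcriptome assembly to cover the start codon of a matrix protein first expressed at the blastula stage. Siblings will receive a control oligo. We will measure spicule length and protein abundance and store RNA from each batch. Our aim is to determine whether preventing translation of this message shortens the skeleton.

Protein loss cannot distinguish blocked translation from disrupted splicing, so we will first locate the target in genomic DNA. Junction-spanning targets can cause intron retention with only about 12 contiguous bases paired, although how often is unknown. Targets within internal exons can cause skipping despite covering the start codon. At the phenotyping dose, RT-PCR from neighbouring exons will test for lengthened and shortened products, which we will sequence. Retention calls will require DNase resistance, dependence on reverse transcriptase and enrichment over siblings. We will report correctly spliced RNA normalised to a reference transcript.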